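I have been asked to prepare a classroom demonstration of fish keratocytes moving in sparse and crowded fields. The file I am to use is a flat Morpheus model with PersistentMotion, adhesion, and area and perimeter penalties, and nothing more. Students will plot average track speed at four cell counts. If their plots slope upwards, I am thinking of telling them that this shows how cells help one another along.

I need a second version before I write that explanation. In 2D, PersistentMotion gives an upward slope when cells are allowed to come apart and a downward one when they must stay connected, and calling them keratocytes changes nothing. I will add ConnectivityConstraint as my only edit, see that one cell alone still moves across the field, and redo all four counts. If the upward slope holds, it stays in the lesson. If it goes, I will show both plots and teach that the speed-up depends on the connectivity setting.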